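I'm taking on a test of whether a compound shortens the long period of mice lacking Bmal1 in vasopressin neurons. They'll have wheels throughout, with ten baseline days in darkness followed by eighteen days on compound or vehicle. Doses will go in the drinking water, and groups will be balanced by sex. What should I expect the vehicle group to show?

Daily handling could act as a time cue, but dosing through the water avoids it.

The design does assume that a shaky baseline will hold still. Whenever a weak signal can decay unprompted, a later treatment window differs from the earlier one even if the treatment does nothing.

Here, dosing starts just when running may come apart. Although these mice usually keep a weak home-cage rhythm, most can lose their wheel rhythm after 10–20 days in darkness. I could end up with no periods to compare, or blame the compound for the collapse.

So I expect split, long-period running at first, and possibly only a small minority of vehicle mice still rhythmic at the end. Wheels can't be trusted to stabilize this line. With no known cause and mixed reports from other labs, I need to see what ours do. I'll first follow untreated mice for four dark weeks, with and without wheels, all under motion sensors, and score matching early and late windows. The drug test will use whichever assay still yields a period in the final week.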